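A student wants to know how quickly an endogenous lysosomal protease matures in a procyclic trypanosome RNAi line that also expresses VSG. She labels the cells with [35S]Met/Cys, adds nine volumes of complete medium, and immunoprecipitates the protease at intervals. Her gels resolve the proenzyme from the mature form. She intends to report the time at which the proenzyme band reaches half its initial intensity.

**1. What does her calculation assume, and why might that fail?**

It assumes that dilution ends labeling. In some such lines, incorporation lasts up to 30 minutes longer, replenishing the proenzyme band and making maturation look slow. Evidence for endogenous proteins is limited, so she needs a direct check.

**2. How should she check?**

She should chase with and without cycloheximide, trying 10–100 µg/mL final in induced and uninduced cultures. At 0, 5, 10, 20 and 30 minutes, she should sum all forms of the protease, including any in the medium, allowing for label removed with the propeptide. A sustained increase reveals continued incorporation. A flat drug-free total means dilution is enough.

**3. What should she do if the total increases?**

She should put the lowest effective dose into the warm chase medium beforehand, treat all cultures alike, and chill the first sample immediately after mixing. Rescaling to the peak would miss maturation already under way. She can then fit three biological replicates to F(t) = exp(−kt) and report ln(2)/k, comparing late decay with and without drug in case it alters trafficking.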